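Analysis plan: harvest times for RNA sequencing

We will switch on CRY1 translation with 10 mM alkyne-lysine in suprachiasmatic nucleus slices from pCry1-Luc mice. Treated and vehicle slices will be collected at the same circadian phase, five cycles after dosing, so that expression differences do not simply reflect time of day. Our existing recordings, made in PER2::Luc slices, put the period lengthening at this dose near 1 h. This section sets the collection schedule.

We will provisionally schedule the treated harvest 8.5–10 h after the vehicle harvest.

The lag is the number of cycles multiplied by the period increase. Our recordings would suggest 5 h, but they come from mice in which PER2, a binding partner of CRY1, is fused to luciferase. pCry1-Luc leaves PER2 native and can respond up to about twice as strongly at this dose. We therefore add 0.7–1 h per cycle, giving 5 × (1.7–2 h). Collecting at 5 h could put the groups about four hours out of phase, making ordinary rhythmic transcripts look like CRY1 targets.

Evidence for this adjustment is limited, and the fusion's role is unproven. We will first pilot both lines with one virus batch, checking that lengthening persists and reverses on washout. Final harvest times will follow the live traces.

Because pCry1-Luc rhythms can damp strongly at 10 mM, we will prepare 25% more treated slices and include 5 mM as a fallback. Slices without a measurable rhythm will be excluded and reported.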